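Catheter pieces implanted under rodent skin are meant to reveal whether an antibiotic kills bacteria growing on a device. Intact tubes become plugged with tissue, however, which probably shelters the bacteria and can make an active drug seem useless. Splitting the tubes lengthwise exposes the interior.

Purifying large complexes from bacterial envelopes presents a related difficulty. An enzyme added to whole cells probably misses poorly accessible wall, whose fragments drag unwanted proteins into the preparation. Digesting after detergent has opened the cells can give a cleaner product. In each case, an ample dose appears to fall short of its destination.

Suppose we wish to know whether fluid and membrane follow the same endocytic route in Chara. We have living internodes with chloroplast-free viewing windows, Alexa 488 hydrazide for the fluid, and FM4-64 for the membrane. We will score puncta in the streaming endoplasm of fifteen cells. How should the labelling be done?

Once again, something stands between the dose and its destination, and poor delivery can be mistaken for a negative result. The dyes correspond to the drug and enzyme, and the algal wall to the plug and envelope. The wall probably holds the dyes back by different amounts, so vesicles forming during a short warm pulse may receive only one. We would underestimate shared traffic and might propose two routes.

Unlike a tube or a bacterial extract, this specimen must remain whole. The remedy is therefore to suspend uptake until both dyes are through. Chill the cells for ten minutes, then incubate them with 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice. Wash ice-cold for ten minutes and chase for about 40 minutes at room temperature. Although the evidence is thin, expect over nine-tenths of Alexa-positive endosomes to carry FM4-64, against under three-fifths after a warm pulse.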